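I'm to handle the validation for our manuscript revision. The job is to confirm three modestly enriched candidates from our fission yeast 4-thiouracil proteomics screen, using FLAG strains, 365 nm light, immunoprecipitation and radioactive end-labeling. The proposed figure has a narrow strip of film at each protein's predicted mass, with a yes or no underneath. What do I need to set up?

Those narrow strips could crop out the answer. A protein's main band can be blank while a scarce, slower form holds the label. That's the pattern for Cyp4, and it might explain that protein's weak capture, but unquantified gels of a single protein can't tell me how often to expect it.

So I'll expose whole membranes, then probe the same ones for FLAG. Every FLAG band gets its own verdict: is there label on it or just above, and is that label gone in both the untagged and no-UV samples? Abundance comes from unirradiated input, because the pulldown may favor one form.

Any labeled minor form needs a lysis check, particularly if it runs fast. I'll compare direct denaturing lysis with extract left standing for increasing times. Growth in the extract means a probable handling artifact, though the protein stays a candidate. Label without a FLAG counterpart calls for denaturing repurification.

I won't write "no" under a blank main band, since it may simply label poorly. We'll show full lanes, and I'll call minor forms that pass these checks candidate binding subpopulations.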